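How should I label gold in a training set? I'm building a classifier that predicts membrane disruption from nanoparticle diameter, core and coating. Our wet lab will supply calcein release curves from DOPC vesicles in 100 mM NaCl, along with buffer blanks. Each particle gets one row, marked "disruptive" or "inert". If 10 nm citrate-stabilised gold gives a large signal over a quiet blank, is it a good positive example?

Those curves arise when concentrated, self-quenched calcein escapes from vesicles and brightens. The NaCl is there to balance the trapped dye osmotically, but it also takes part in the result. With DOPC, your gold and NaCl together drive rapid release, and either alone gives next to nothing. A quiet blank cannot expose this, so your classifier would learn a joint effect as though it belonged to the particle.

Ask the lab to run each vesicle batch in both saline and NaCl-free sucrose, each with and without particles. A workable replacement is 500 mM sucrose with 3 mM citrate, with both media adjusted to the measured internal osmolarity. Calculate release by subtracting the matching blank and dividing by the detergent maximum. Request this for all your particles, since salt dependence is unsettled for other sizes and coatings.

Also rename the classes "leakage" and "negligible leakage", because small gold binds membranes in low salt and is hardly inert.

Then add medium as a feature and give this gold two rows, expecting a positive in saline and a negative in sucrose.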